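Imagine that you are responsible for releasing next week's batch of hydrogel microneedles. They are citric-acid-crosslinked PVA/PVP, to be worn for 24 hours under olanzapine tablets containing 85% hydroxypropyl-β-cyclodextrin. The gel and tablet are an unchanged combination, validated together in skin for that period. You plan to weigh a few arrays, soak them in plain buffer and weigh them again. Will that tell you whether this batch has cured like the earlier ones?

Some of you will have spotted the cyclodextrin and will want to send for pig skin. Think about when that is needed. Needles of Gantrez, PEG and carbonate leave their tips in excised pig skin after a day under olanzapine tablets that are around four-fifths or more this cyclodextrin. That is why we try an unfamiliar gel and reservoir together before trusting them.

But look at what is on your bench. It is PVA/PVP, which stays whole under those tablets, and this very combination has been validated. Compatibility is settled. You are asking whether the cure was consistent, and swelling in plain buffer is a good way to find out, because water uptake depends on how tightly the network is crosslinked.

So record the dry mass, soak for your standard time at your standard temperature, blot and reweigh. Divide the gain by the dry mass and multiply by a hundred. Compare that percentage with the established range for this formulation. If it falls inside, sign off the cure and carry on with release.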